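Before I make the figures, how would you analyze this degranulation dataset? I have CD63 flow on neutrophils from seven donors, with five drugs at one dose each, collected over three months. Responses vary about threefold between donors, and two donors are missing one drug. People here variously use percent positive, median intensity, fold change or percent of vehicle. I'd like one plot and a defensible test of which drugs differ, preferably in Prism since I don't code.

I'd analyze log-transformed CD63 median intensity with a mixed-effects model, matched by donor. Logs suit proportional effects, matching absorbs donor and day differences provided each run had its own vehicle, and the model keeps your two incomplete donors.

In Prism, make a Column table with one row per donor and six columns for stimulated vehicle and the five drugs, leaving missing values blank. Transform with Y=log(Y), then choose one-way ANOVA with each row matched. Prism 8 or later can fit the mixed model when values are missing. Use the Geisser-Greenhouse correction and Dunnett's comparisons against vehicle, or Tukey's if you need to compare drugs with each other.

Check drug-only wells if you have them, since kinase inhibitors may lower resting CD63. If baselines shift, analyze stimulated minus each treatment's own baseline, unlogged if any differences reach zero or below.

Plot percent of each donor's vehicle on a log axis, with one dot per donor, consistent donor colors, the geometric mean with its 95% confidence interval, and a line at 100%. Add the adjusted P values, noting in the legend which values were tested. Don't run the ANOVA on these percentages, because vehicle has no variance.

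Percent positive is better only if your histograms show distinct responding and nonresponding populations, while fold over unstimulated magnifies noise in small baselines. With one dose each, you can compare effects at those concentrations, but you can't rank potency. Label the plot "surface CD63". Ranking granule release needs supernatant MPO, because CD63 also travels on other vesicles and may understate inhibition more for some drugs than others.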